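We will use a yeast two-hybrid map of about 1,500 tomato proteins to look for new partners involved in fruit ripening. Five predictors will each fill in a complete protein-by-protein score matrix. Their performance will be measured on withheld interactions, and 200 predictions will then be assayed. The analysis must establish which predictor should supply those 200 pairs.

The usual analysis ranks the whole matrix together, which lets self-pairs count as successes although they add no partners. In a human two-hybrid map, a top performer can offer almost exclusively self-pairs, many of which confirm. We will check whether this also happens in tomato.

We will first count the self-pairs in every top 200. We will also calculate the base rates S/N and E/[N(N−1)/2], where N is the number of proteins, S the self-interactions and E the other interactions.

If every list contains few self-pairs, its precision will need little correction. Otherwise, we will remove self-pairs and training pairs from the candidates, remove self-interactions from the withheld positives, and draw new top lists. Precision and precision-recall area will be recomputed. Self-pair predictions will be assessed separately, against random self-pairs and self-pairs ordered by number of training interactions.

Assays will include positive and random references, with confirmation reported by pair type. The 200 partner candidates will come from the predictor that performs best on pairs of different proteins.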